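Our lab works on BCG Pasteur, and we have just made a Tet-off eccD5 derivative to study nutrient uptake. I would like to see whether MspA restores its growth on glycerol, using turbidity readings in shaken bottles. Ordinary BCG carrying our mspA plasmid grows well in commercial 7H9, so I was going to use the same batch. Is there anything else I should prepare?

Prepare a base with neither copper nor zinc added. In M. tuberculosis, either metal at its 7H9 concentration can hold back an MspA-bearing conditional strain, even unrepressed, while sparing wild type with the porin. Your control therefore cannot vouch for that batch, and removing copper alone would be insufficient. Extension to BCG is plausible but unconfirmed.

Weigh out the usual phosphates, glutamate, ammonium sulfate, magnesium, calcium, pyridoxine and biotin. Add 0.5% glycerol and 0.01% tyloxapol, skipping albumin and Tween. Cultures will be thinner. Should that become limiting, supply 40 mg/L ferric ammonium citrate, as iron is the tolerated metal.

Deplete for three days in 100 ng/mL anhydrotetracycline, wash, dilute to OD600 0.01 and redose weekly. Compare porin and vector versions of both backgrounds, with and without drug, under identical antibiotics. In parallel bottles, return each metal individually at its 7H9 level to learn what BCG tolerates.

Look for glycerol-dependent growth matching unrepressed controls while the repressed vector strain stalls. Then verify that EccD5 remains depleted and the lipid PDIM is present.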